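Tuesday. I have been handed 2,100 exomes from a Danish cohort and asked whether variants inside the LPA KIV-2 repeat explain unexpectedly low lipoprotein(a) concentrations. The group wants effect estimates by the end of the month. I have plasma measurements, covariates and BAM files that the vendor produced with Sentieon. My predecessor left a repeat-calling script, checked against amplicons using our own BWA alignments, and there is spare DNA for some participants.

The regression is only as good as my carrier list, so where does that list begin? It begins with the vendor's decision about which reads belong to KIV-2. I am tempted to think that realigning to one unit wipes the slate clean, but it only sees what I extract. Reads placed elsewhere stay lost, and reads from neighboring kringles become false variants. Misclassified carriers could then dilute or distort my estimates.

Sentieon reimplements BWA-MEM, yet an upstream change like this can cost around twenty points of F1. The evidence is thin and does not separate software from settings or reference, so I should check on our data.

I will group each entire BAM by read name, convert it to paired FASTQ, and remap to the whole genome with our validated BWA version, options and reference. I can skip that only if a subset processed both ways gives matching calls. Then I will extract with strict, subtype-matched boundaries, keeping multimappers, and realign and call. I will compare some samples with amplicons before fitting anything.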